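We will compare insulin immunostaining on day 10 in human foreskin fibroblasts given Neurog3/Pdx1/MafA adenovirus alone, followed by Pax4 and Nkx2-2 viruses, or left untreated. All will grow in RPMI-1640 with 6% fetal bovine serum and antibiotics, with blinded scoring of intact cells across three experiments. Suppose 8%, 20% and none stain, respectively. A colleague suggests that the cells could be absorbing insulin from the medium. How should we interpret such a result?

We will read this result as evidence that Neurog3, Pdx1 and MafA induce insulin production in a minority of fibroblasts, and that following them with the Pax4 and Nkx2-2 viruses raises the positive fraction about 2.5-fold, provided the difference is consistent across the three experiments. Absorption from this medium is not a credible explanation.

Cells can take up enough insulin to stain, particularly when they are dying in media supplemented with several micrograms of it per millilitre. Our medium has no such supplement. RPMI-1640 contains no insulin, and fetal bovine serum contains very roughly a nanogram per millilitre or less. At 6% serum, that leaves some tens of picograms per millilitre, around 100,000 times less than in supplemented media.

The total supply is also too small. As a rough estimate, 2 ml of medium would offer about 0.1 ng of insulin. If 10,000 positive cells captured all of it and degraded none, each would hold about 10 femtograms, around a thousandth of the content of a beta cell. Medium changes would increase the supply severalfold, but real cells would capture only a small part of it and rapidly degrade what they internalised.

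The comparison points the same way. Untreated fibroblasts spend ten days in the same medium and none stain. For uptake to explain the pattern, transduction would have to make cells concentrate and preserve a trace of bovine insulin to an extraordinary degree. Scoring only intact cells further limits any contribution from dying ones.

We will therefore keep the medium and scoring as planned and report 8% and 20% insulin-positive cells, against none in untreated cultures, with the variation between experiments. The conclusion will be induced insulin expression, with glucose-regulated secretion remaining a separate question that staining does not address.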